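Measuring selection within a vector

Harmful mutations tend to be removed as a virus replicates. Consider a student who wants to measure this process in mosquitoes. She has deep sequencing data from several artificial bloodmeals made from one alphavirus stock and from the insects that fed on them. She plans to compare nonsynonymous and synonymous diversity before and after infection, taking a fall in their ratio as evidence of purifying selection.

This inference requires the starting variants to be real. Blood may oxidize guanine in viral RNA, generating rare G>U calls in some batches. Many such calls imply amino acid changes, so their absence from mosquitoes imitates selection. Quality filters can miss them because the error is already in the cDNA.

The essential preliminary is to compare all twelve substitution types among meals and co-sequenced mosquitoes. Use matched depth and genome orientation, retain rare calls, and distinguish G>U from C>A. The rate of X>Y equals the Y bases observed at consensus X sites divided by the total depth at those sites.

When scattered G>U is elevated only in meals, take an unaffected same-stock meal or the sequenced stock as the baseline. Lacking either, exclude G>U in the affected frequency interval from all samples, noting that real variants may go too. Recalculate both diversities with and without G>U, and ask whether the ratio still falls.

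The artifact is thinly documented and its chemistry unconfirmed. Comparable spectra therefore call for no filtering.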